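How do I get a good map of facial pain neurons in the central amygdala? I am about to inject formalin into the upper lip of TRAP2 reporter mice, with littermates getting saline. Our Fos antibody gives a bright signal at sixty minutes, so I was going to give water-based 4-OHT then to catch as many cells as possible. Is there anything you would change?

Wait about five hours before giving 4-OHT, and judge success by separation from saline. Your bright early signal probably includes neurons responding to scruffing and the needle, and once tagged, they look just like formalin responders. That brief response still adds label at two hours but has largely faded by five, when formalin is still driving the amygdala.

Five hours is not a proven optimum and can miss acute-only cells. Check formalin and saline at two and five hours against 4-OHT alone, looking for near-baseline saline counts with strong formalin labeling.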